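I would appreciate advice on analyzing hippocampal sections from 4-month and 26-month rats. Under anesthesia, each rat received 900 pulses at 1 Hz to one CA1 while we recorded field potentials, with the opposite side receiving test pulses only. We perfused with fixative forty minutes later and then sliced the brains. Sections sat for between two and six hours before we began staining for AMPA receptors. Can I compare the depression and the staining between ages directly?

Yes, you can use the ordinary analysis. Hours since cutting matter when LTD is induced in living slices, because it emerges gradually and later in old tissue, which is why capacity is compared on a verified plateau at roughly 5–7 hours. You induced it in the intact brain and fixed the tissue before sectioning, so that process cannot have contributed.

Express each rat's final slope as a percentage reduction from baseline. Quantify staining blind, normalize it to the opposite hemisphere, and compare ages with the animal as the unit.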